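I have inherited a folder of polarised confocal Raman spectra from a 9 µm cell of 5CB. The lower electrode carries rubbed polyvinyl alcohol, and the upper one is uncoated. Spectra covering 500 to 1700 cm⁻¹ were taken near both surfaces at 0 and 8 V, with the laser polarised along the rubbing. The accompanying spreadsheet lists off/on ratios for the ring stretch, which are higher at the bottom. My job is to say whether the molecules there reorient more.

Each of these intensities comes from molecular orientation combined with how efficiently the microscope collects light from that spot. Voltage changes both, since the new refractive index displaces and distorts the focus. The optical part varies with depth and will not divide out of the spreadsheet's ratios. Poorer alignment at the uncoated plate sounds convincing, but the gap could still be mostly optical.

I will therefore extract two areas from every spectrum: S near 1605 cm⁻¹ and N at the polarisation-insensitive 625 cm⁻¹ band. First I should verify on an aligned, untwisted cell that N holds steady under polarisation rotation while S oscillates.

Then I will compare R = (S_off/N_off)/(S_on/N_on) between the surfaces, including the noise from N in the error bars. Listing N_off/N_on beside it will show how much optics contributed.

I can claim different reorientation only if R still differs. Initial ordering is a separate question, for which I will use field-off S/N. If the R values agree, I still cannot rule out an anchored layer thinner than my depth resolution.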